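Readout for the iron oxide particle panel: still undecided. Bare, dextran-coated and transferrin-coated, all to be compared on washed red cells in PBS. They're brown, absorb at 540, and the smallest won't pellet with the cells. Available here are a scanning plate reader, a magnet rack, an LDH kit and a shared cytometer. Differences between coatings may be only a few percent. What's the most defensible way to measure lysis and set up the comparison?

I'd measure released hemoglobin from supernatant spectra, correcting for the remaining particles. LDH is vulnerable to particle interference too, and cytometer counts rarely resolve a loss of a few percent.

Incubate 2% cells with about 10 to 300 µg iron/mL for 2 to 3 hours at 37 °C. Pellet the cells at 800 g for 5 minutes, then clear the transferred supernatant at about 16,000 g for 15 minutes. The magnet may help, but will probably miss the smallest particles.

Scan from 500 to 700 nm and fit each spectrum as lysate plus that particle's own spectrum plus a baseline. Hemoglobin's 541 and 577 nm peaks stand out from the smooth brown background. This beats simple blank subtraction because cells carry some particles down.

Validate first by incubating each particle and dose with lysate equivalent to 0, 2, 5 and 100% lysis, processed identically. Bare oxide especially can adsorb hemoglobin and look falsely safe. If recovery falls outside roughly 80 to 120%, limit the comparison to lower doses, or use cytometry with counting beads to check for gross cell loss.

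Run all coatings on each plate in triplicate, with vehicle, Triton, free dextran and free transferrin controls. Free protein can reduce the background lysis of washed cells in PBS, though whether a protein coating does is uncertain. If free transferrin reads below vehicle, check that the ranking holds with 0.1% BSA in every well, and report both conditions, since albumin also coats particles. Use at least four donors and report within-donor differences with confidence intervals. Note any aggregation in PBS, since it changes the surface area the cells meet.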